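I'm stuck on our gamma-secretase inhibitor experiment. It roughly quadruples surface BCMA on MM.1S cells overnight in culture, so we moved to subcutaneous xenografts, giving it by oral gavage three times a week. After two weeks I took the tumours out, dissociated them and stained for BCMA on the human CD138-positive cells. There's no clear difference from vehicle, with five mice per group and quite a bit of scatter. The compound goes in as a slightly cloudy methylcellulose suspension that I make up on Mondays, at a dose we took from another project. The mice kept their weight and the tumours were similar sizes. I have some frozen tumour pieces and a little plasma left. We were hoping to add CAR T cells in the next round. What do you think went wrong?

My best bet is that the drug had worn off by harvest. Many gamma-secretase inhibitors clear within hours in mice, and BCMA can return to baseline within a day or two. In order, I'd consider:

1. Timing. Dose daily and harvest about 6 hours after the last dose.
2. Too little exposure. The borrowed dose may be low, and suspensions settle. Prepare it fresh, sonicate, and mix before each gavage.
3. BCMA loss during dissociation. Shedding resumes once drug washes out, and enzymes can strip epitopes. Dissociate mechanically on ice with inhibitor in the buffers, and check your current digest on treated cultured cells.

First, run a human soluble BCMA ELISA on your plasma. A drop versus vehicle suggests the drug worked and the staining missed it. No drop points to timing or exposure, which LC-MS on frozen tumour could help clarify.

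Before adding CAR T cells, pilot vehicle, your dose and a threefold higher dose if tolerated. Give three daily doses, then harvest three mice per group at 6, 24 and 48 hours, watching for diarrhoea and weight loss. Take baseline plasma so each mouse is its own control, and use the duration of the BCMA rise to set your schedule. If nothing moves, switch to crenigacestat (LY3039478), which has raised BCMA in myeloma xenografts.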